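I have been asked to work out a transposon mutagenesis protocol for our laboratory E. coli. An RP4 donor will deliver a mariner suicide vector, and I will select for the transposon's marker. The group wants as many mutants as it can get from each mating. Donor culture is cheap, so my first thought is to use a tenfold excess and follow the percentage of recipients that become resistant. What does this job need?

More donors will cost me recipients. Our vector has no entry exclusion to prevent repeated mating, and at 10:1 the transfer machinery leaves far fewer colony-forming recipients than at 1:1. They probably die, though some may just be arrested. My percentage would conceal this, since its denominator contains only survivors.

So the first task is cloning. I will place trbK, RP4's exclusion gene, within the transposon, driven by BBa_J23108 and a ribosome-binding site designed to 50,000 arbitrary units in the De Novo DNA calculator. With mariner in E. coli at 10:1, I can expect around thirty times the edited cells that the plain vector gives. They will be a smaller share of the survivors, which is fine because the group needs numbers.

I must tell everyone that the mutants keep trbK, which could alter fitness or obstruct a later RP4 mating. I will mate the new construct at 10:1 on LB agar for 5 hours at 30°C, select against the donor, and record the absolute number of mutants.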